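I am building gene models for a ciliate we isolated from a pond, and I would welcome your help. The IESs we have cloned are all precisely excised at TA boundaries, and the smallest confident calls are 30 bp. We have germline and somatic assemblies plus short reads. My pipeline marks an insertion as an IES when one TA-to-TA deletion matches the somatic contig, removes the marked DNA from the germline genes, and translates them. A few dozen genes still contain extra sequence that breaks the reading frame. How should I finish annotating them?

Check whether those genes contain two adjacent IESs before calling them pseudogenes or assembly errors. A retained spacer of one or a few bases is too short to align by itself, so the pair appears as a single insertion. Your pipeline tries to remove the whole block, loses the spacer and an extra TA, and rejects the result. Both IESs then stay in your gene model.

1. Rerun the pipeline with all equivalent gap placements allowed, writing every failure to a file. Include those that leave the reading frame intact.
2. Map germline reads onto the somatic contigs and identify clusters of alignment ends, regardless of sequence. Then check that the great majority fall at a TA.
3. Match the clusters to your accepted IESs. For unmatched clusters, pull out the failed insertion or reassemble the nearby reads.
4. Fit two deletions to each failure and each unmatched site. The somatic junction should show a TA, a short spacer and another TA, and that same arrangement should occur inside the germline segment. Start at a one-base spacer and stop where your aligner reliably reports separate gaps.
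5. Accept the division if both elements have TA boundaries, meet your 30 bp minimum, and restore the somatic contig exactly when removed together. With one TA counted per element, their lengths must total the germline excess. Annotate two IESs, keep the spacer in the coding sequence, and label any ambiguous division.
6. Verify the spacer and outer junctions in individual reads, then sequence PCR products from a second DNA isolation for several disputed loci. A repaired reading frame is insufficient proof, because short motifs can match by chance and the accuracy of this splitting has not been established.

Your cloned IESs give a rough sensitivity check, although they may include no such pairs. This plan will not resolve imprecise elimination or reveal one IES nested in another, so leave any remaining failures marked as unresolved.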